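Dear student,

When an inhibitor makes something disappear, have you learned where it came from? Consider amyloid clusters, detected by the leaks they cause in vesicles. The chaperone BRICHOS prevents their formation on fibrils, but also disarms finished clusters made from free protein. Judged by lost leakage, those clusters get assigned to the wrong source. A reagent's known action need not be the one behind your result.

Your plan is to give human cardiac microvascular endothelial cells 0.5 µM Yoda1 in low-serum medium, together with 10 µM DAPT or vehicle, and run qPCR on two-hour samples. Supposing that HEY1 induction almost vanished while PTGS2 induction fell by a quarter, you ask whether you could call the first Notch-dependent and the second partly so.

Both labels would rest on one compound, and a compound acting at two points gives you only their combined effect. Blocking cleavage is the advertised action here, as blocking fibril surfaces is for BRICHOS. The extra action falls on calcium entry, and could lend PTGS2 a Notch component that it lacks. Whereas BRICHOS interferes after the step under study, this interference comes before it, so you must examine the incoming signal.

Expect DAPT to weaken Yoda1-evoked calcium entry by roughly 30%. That would hardly explain the near-total loss of HEY1 induction, but it could explain the whole PTGS2 result, which would remain unresolved.

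The estimate rests on little data, so measure the loss yourself in fura-2-loaded wells, with the same doses and timing. Then repeat the qPCR with 5 µM GI254023X, which suppresses Notch1 cleavage through ADAM10 and leaves entry apparently intact. Assign part of the PTGS2 response to the pathway only if it falls again, and use NOTCH1 knockdown, with its own calcium check, before naming Notch1 itself.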